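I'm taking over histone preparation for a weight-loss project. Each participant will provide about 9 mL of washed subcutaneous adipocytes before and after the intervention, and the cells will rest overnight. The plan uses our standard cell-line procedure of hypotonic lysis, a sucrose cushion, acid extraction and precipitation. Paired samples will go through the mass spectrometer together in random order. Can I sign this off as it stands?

Instrument drift is the obvious objection, and running pairs together in random order answers it.

I'm less comfortable with inheriting a cleanup designed for material of quite different composition. A purification trades product for purity, and the terms change with the sample. The contaminant it was built to remove may be nearly absent while its losses remain or grow.

Cell lines have plenty of cytoplasmic protein, which justifies collecting nuclei. Mature adipocytes are more than 95% fat and probably have little. Meanwhile, their nuclear preparations can give low, uneven yields, around a third to a half of what whole cells provide. I know of no established cause, and that figure comes from a single laboratory whose protocol isn't exactly ours. Even so, I can't collect a baseline again after someone has lost weight, so one inadequate extract would cost a whole pair.

I'll sign once the nuclear isolation is replaced by direct acid extraction. Drained cells will receive 0.33 M sulfuric acid and five immediate Dounce strokes. A 10-minute spin at 250 × g floats the oil for removal. I'll underline that both pellet and aqueous supernatant are kept and resuspended together. They rotate for 2 hours at 4°C and spin cold for an hour at 100,000 × g, and that supernatant is precipitated with 25% trichloroacetic acid. We should get 80–140 µg, with histones making up roughly 60–70% of the staining. Since the acid volume isn't established, I'll start at one packed-cell volume on practice cells and confirm H3 recovery against whole cells at equal cell equivalents.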